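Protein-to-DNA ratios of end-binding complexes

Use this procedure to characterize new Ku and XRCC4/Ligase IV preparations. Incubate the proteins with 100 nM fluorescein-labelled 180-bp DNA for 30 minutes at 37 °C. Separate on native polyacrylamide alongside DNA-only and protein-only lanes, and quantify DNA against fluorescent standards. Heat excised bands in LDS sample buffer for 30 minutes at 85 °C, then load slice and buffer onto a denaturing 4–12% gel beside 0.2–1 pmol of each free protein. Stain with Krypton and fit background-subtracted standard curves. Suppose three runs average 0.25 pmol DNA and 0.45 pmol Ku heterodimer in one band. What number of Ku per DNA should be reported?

Dividing 0.45 pmol by 0.25 pmol gives me 1.8 Ku heterodimers per DNA, and the protein amount sits within the standards. Before interpreting that, I want to know whether either measurement could be biased enough to suggest the wrong whole number.

My first concern is recovery, because the sample starts inside a gel slice while the standards start in solution. Ku can slide inward, and 180 bp has room for several copies, so I can't assume that two ends mean two proteins. But a true ratio of three would mean 0.75 pmol in the band, with 40% lost. Heating in LDS dissociates the complex, and loading both slice and buffer lets electrophoresis recover protein that hasn't diffused out. A small loss is plausible, but 40% is unlikely from an unfixed slice.

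Could I be counting protein that isn't part of the complex? The protein-only lanes show whether free Ku migrates to that position, and nearly half the signal would have to be free protein for the true ratio to be one. That would be readily detected in a matching slice. The denaturing gel also separates the Ku subunits from XRCC4 and Ligase IV, and using the same proteins as standards accounts for differences in Krypton staining.

On the DNA side, bound protein might alter fluorescein emission. To turn a true ratio of one into 1.8, it would have to quench the signal by about 45%. I would expect a smaller effect, and one that large would show as a fall in total lane fluorescence against the DNA-only lane.

I would report 1.8 Ku heterodimers per DNA molecule, with the spread across the three runs, consistent with two Ku per DNA in that band. One at each end is the natural interpretation, although the ratio itself does not locate them.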